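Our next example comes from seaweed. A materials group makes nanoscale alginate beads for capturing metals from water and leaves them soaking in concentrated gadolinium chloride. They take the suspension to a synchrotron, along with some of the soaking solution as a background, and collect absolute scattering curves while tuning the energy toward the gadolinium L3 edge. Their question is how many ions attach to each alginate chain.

Being inside a bead does not make an ion bound. Any salt enriched there outlasts background subtraction, and a one-phase sphere awards it all to the polymer, possibly exaggerating attachment manyfold. So build your sphere from alginate·Gdₓ, independent GdCl₃ and water. Write gadolinium density as x times chain density plus salt density, counting formula units, and fit the nonresonant, cross and resonant signals jointly. Quote only x. This division depends on your density bounds and is unproven for alginate, so compare it with elemental analysis of washed beads.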